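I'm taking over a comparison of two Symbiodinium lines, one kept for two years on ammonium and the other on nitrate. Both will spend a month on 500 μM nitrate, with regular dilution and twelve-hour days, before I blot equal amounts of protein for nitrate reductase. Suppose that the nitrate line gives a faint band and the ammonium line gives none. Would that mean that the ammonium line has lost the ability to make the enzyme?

This would be inferring what cells can make from what they happen to contain after weeks of plenty. The two can be far apart, perhaps because routine growth calls for only a tiny stock of enzyme. And when two samples both sit near the threshold of detection, chance can put one above it and one below.

My month of acclimation is likely to put both lines near that threshold. I might announce an evolutionary loss, only to have the lanes swap on the next blot.

Nitrate-replete Symbiodinium often shows little or no nitrate reductase while growing perfectly well. An empty lane wouldn't show that assimilation had gone, or that I'd botched the western. To compare capacity, I need to provoke production. Three exponential cultures of each line will go without nitrogen for four days, then receive 500 μM nitrate, free of ammonium, in the light. I'll sample at zero, three and six hours. A reproducible rise near 110 kDa in the ammonium line, confirmed by peptide competition, would rule out the loss.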